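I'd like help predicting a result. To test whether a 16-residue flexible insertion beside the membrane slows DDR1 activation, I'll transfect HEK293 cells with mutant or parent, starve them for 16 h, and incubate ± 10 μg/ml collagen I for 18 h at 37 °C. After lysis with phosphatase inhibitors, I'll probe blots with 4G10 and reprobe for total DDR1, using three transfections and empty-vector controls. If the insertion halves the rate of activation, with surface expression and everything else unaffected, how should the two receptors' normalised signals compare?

The comparison depends on where 18 h falls on the activation curve. DDR1 is slow for a receptor kinase, but in transfected cells its phosphorylation usually approaches a plateau within a few hours and then persists. Taking a rough half-time of 45 min for the parent and 90 min for the mutant, they would reach 50% and 29% of maximum at 45 min, but both would exceed 99% at 18 h. Even half-times of 2 and 4 h would give about 100% and 96%. To see anything near a twofold kinetic difference, the response would still have to be rising almost linearly after 18 h. A lower plateau is possible if rapid dephosphorylation competes with the slowed step, but a delay in assembling stably active receptors need not lower it.

The collagen also does more than bind. Overnight in warm, neutral medium it can form fibrils and deposit on the cells, keeping the stimulus present, and it promotes DDR1 shedding and internalisation. These could alter your total DDR1 denominator, but with everything else unaffected they should act similarly on both receptors. The acid vehicle is negligible in buffered medium, and inhibitors added at lysis only preserve the endpoint.

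Finally, 4G10 pools the signal from several tyrosines, so it could hide a change at one site. That would limit a claim of entirely normal signalling, but it does not affect your prediction for a uniform slowing.

I would expect nearly equal normalised signals, with a mutant-to-parent ratio close to 1, even though the mutant activates at half the rate. Your experiment would therefore probably miss the defect. Sample at 0, 15, 30, 60, 90, 120 and 240 min, keep 18 h as a late reference, and compare the initial slopes or times to half-maximum. The mutant should take about twice as long.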